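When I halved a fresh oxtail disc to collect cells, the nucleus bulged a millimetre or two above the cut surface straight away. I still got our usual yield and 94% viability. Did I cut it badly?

No, that's what a healthy disc does. The nucleus is rich in proteoglycans and held under pressure by the annulus and endplates, even without external load, so it bulges as soon as you cut through them. With your usual yield and 94% viability, carry on as you are.

If you ever want water content or tissue weights too, take those pieces before rinsing, because exposed nucleus soaks up saline quickly.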